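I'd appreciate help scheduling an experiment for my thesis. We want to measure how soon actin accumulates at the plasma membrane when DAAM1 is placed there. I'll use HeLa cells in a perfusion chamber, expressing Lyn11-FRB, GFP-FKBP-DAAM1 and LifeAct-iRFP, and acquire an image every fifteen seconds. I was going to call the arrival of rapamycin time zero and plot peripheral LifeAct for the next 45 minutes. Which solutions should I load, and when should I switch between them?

In these cells, intact actin restricts GFP-FKBP-DAAM1 so much that rapamycin barely recruits it in an hour, although free FKBP arrives in minutes. Your proposed curve would therefore say little about what DAAM1 does at the membrane. You need to depolymerize actin while recruiting the formin, and then time the regrowth.

Load one reservoir with 1 µM rapamycin plus 500 nM latrunculin A, and another with 1 µM rapamycin in ordinary imaging medium. Collect your baseline and open the first. A sensible moment to switch is when the membrane is plainly enriched in GFP and LifeAct is down to small foci, typically 15–20 minutes in. Those foci last roughly five minutes under these conditions, which your frame rate will easily catch. Flush thoroughly from the second reservoir with the camera still running.

Put another chamber through the same schedule with rapamycin left out of both solutions. It will rebuild actin through the cytoplasm, while the recruited cells will favor the membrane at the expense of the center. Define time zero as the latrunculin washout, and plot peripheral LifeAct for both chambers from there.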